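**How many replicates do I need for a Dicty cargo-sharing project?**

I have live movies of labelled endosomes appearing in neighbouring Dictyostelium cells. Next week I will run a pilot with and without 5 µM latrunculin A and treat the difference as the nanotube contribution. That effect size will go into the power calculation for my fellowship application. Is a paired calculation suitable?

**Best answer:** Pairing by day is fine, but change the inhibitor first, or your sample size will rest on the wrong effect. Dicty still makes nanotubes in latrunculin A, and 10 µM latrunculin B boosts them some 25-fold. Pilot 50 µM cytochalasin D against matched DMSO, then use the mean and standard deviation of those paired differences. That powers you for cytochalasin-sensitive transfer, which may include engulfment. The evidence is sparse, so confirm in living cells that latrunculin B produces tubes and that including cytochalasin D abolishes them.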